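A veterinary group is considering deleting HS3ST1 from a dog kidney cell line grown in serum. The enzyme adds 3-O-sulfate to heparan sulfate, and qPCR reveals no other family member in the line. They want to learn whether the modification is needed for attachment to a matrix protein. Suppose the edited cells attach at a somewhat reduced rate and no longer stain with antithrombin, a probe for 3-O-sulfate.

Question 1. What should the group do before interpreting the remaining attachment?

Measure the 3-O-sulfated structures by liquid chromatography-tandem mass spectrometry, or restrict the conclusion to HS3ST1 products. In human HCT-116 cells, the same deletion removes antithrombin staining and the only 3-O-sulfotransferase detected by qPCR, but most of the measured 3-O-sulfated heparan sulfate survives. Whether dog kidney cells share this behavior is uncertain. If they do, the group would be calling attachment independent of something still present.

Question 2. How is the measurement made?

Carry unedited cells, edited cells and a medium-only blank through the whole procedure. Treat roughly four million cells with pronase E (10 mg per g protein) at 55 °C for 24 hours. Heat to 100 °C for 10 minutes, centrifuge, and spike the supernatant with a recovery standard. Isolate the chains by DEAE anion exchange and desalt them.

Mix in carbon-13-labeled standards representing several 3-O-sulfated structures. Cleave the chains with 1.25 μL heparinase I and 2.5 μL heparinase II (1.2 U/ml each) in a 100 μL reaction at 37 °C for 5 hours. Finally, add carbon-13-labeled disaccharide standards, derivatize with 2-aminoacridone, and quantify both disaccharides and 3-O-sulfated tetrasaccharides against the matching standards.

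Question 3. What can the group then claim?

Signal in the blank calls for locating its source and repeating the run, with washing or serum-free culture worth trying first. When the blank is clean but edited cells retain structures, only the ones that declined count as lost. When structures occur exclusively in unedited cells and recovery is good, the group can report depletion of its panel, which covers only the structures it had standards for.

To attribute the reduced attachment to HS3ST1 products, it should compare active enzyme, inactive enzyme and mock transfection, looking for rescue by the active form alone. Until the chemical results arrive, it should describe the rest as attachment that continues without those products.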